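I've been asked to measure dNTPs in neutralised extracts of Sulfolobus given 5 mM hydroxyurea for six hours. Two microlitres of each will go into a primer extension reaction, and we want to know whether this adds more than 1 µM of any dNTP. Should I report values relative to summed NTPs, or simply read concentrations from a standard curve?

Raw values from drug-treated cells give me pause. A pool can swell when its consumer slows, while dead cells leak and pull the total down. With hydroxyurea in Sulfolobus, low raw dNTPs can thus suggest a blocked reductase even when survivors have a surplus. Reports are mixed, and anyone making a claim about supply would have to check amounts per intact cell.

But my question concerns only what goes into the reaction. Accumulation and death may both occur, and whatever they leave in the tube is what we will pipette. A ratio would discard the number I need.

I'll use the standard curve, multiply each concentration by two microlitres over the final reaction volume, and check all four against the 1 µM limit.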